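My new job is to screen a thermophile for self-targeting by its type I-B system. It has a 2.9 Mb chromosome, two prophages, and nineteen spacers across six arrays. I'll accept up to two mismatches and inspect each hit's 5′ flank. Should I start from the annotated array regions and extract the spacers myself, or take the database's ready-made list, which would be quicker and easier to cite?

The list hides a decision about where constant sequence stops and variable sequence starts, made from about four repeats per array. When examples are that scarce, decayed first and last copies probably pull the consensus inward. Whatever is dropped from it then turns up in all the variable segments.

For me, eight such bases would mean roughly six mismatches against a real prophage target, and a false verdict of no self-targeting. If they sat at the 5′ end, even a rescued hit would seem to lack a PAM, because I'd be reading eight bases too far upstream. I don't know how common this is, but the same error can affect every array, so their agreement won't reassure me.

I'll take the array regions and compare spacers before searching. After grouping by repeat family and orienting against a characterized relative, I'll stack distinct spacers flush left, then flush right. Several almost invariant columns at an end get reassigned to the repeat, up to where the conservation falls away. Once the internal repeats agree, I'll search the chromosome with the arrays themselves masked.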